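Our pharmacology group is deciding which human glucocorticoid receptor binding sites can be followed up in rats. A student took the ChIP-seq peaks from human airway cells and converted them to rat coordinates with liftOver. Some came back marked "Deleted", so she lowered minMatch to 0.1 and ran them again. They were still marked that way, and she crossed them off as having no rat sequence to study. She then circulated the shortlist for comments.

She has probably discarded usable sites. Both runs read the same chains, and "Deleted" means only that those chains do not cover the interval, so the rerun confirmed nothing about the rat genome. An aligner that finds and filters matches differently may recover many of them, conceivably around half. That proportion is uncertain and needs measuring on her peaks.

She should retain the 0.1 setting and search the whole peak set in a multispecies alignment made independently of her chains, such as Ensembl EPO, after matching genome builds. A site passes there if a single base or more aligns to a rat base. Success in either source keeps it under consideration, and only failure in both justifies marking it non-alignable.

A count of sites found by both, by each alone and by neither will show what was gained. Some rescues may be false, so before ordering primers she should confirm that the sources agree on shared sites, check the genes flanking rescued candidates, and see which survive a stricter aligned-base requirement.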